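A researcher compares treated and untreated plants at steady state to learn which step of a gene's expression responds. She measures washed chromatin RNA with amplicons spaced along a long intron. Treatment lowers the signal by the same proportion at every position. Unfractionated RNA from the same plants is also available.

1. Must initiation have fallen?

No. Retained, slowly degraded lariats could add 3'-weighted signal, concealing the slope from faster splicing.

2. What should she examine next?

She should tile total RNA, starting with the calibrated control. A downward profile means degradation outpaces elongation, making a 3'-rising treated/control total ratio evidence for slower splicing.

3. How can she separate the rates?

She jointly fits both fractions' ratios using signal = initiation × [distance to intron end/elongation speed + 1/splicing rate + f × distance from intron start/lariat degradation speed]. Retention f is fitted for chromatin and equals 1 for total RNA.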